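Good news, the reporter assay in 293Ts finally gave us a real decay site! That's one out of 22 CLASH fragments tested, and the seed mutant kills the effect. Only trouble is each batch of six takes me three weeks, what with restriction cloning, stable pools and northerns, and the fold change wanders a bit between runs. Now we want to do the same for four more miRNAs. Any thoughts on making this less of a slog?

Congratulations! The biggest saving is to test all four miRNAs in parallel, using synthesised fragments, transient transfection and qPCR, and keep stable pools and northerns for the winners.

First, shorten the list to three to six sites per miRNA. Choose by pairing, since CLASH read counts show binding but predict decay poorly. Keep UTR or noncoding RNA sites with a perfect seed match, at most seven consecutive mismatches after it, at least six consecutive pairs in the miRNA's last 13 nucleotides, and conservation of both paired segments. Rank by RNAhybrid energy for the miRNA's 3′ region alone, most negative first, as that pairing usually drives decay. This may not hold everywhere, so check that this ranking puts your hit near the top of the original 22, and relax the filters if it drops out. Also confirm that each miRNA rises after ZSWIM8 loss in the cells your CLASH came from, and is readily detectable in 293Ts.

Order the sites with about 100 to 150 bases of native flank on each side, since context can matter, and put them into your reporter by Golden Gate or Gibson assembly in one batch. Buy them already cloned if you can afford it. Transfect about 500 ng per well in 24-well plates, harvest at 48 to 72 hours, and measure the miRNA against two unaffected ones. Constructs for one miRNA double as negative controls for the others.

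Pilot this with your hit and its seed mutant, because untransfected cells dilute the loss. Aim for at least 80% transfection, or sort on a fluorescent marker. If the window is still too small, make lentiviral pools in parallel in plates, which takes about ten days.

The wandering fold change probably reflects differences in expression between pools, plus blot quantification. Run that same control pair on every plate, seed at a fixed density, and measure reporter RNA so that poor expression isn't mistaken for an inactive site. Make seed and 3′ pairing mutants only for hits, then check ZSWIM8 dependence and an unchanged passenger strand.

A pooled screen with a fluorescent miRNA sensor becomes worthwhile at hundreds of candidates, but is too much setup for two dozen. Meanwhile, start deleting your first site from its own gene, since an overexpressed reporter only shows that it can trigger decay.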